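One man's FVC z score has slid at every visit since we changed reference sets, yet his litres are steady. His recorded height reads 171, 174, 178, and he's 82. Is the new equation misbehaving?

Probably not. The height is the likely culprit, because a man of 82 doesn't grow 7 cm. Each increase raises his predicted FVC, so the same litres earn a lower z score. Going from 171 to 178 cm adds roughly 10% to the prediction, or about half a z score. Changing reference sets could cause a single step, but wouldn't explain a continuing slide.

- Measure him twice on a checked stadiometer, with shoes off, heels back and head level.
- Find out where each entry came from. Shoes, his remembered younger height or an arm span estimate could all inflate it. If other patients have also grown, check the stadiometer and how heights were imported.
- If he is stooped or can't stand straight, estimate height from arm span or ulna length, record the method and use it every time.
- Recalculate all visits, including those before the switch, using the verified height, his age at each test and the same reference set.

The slide should flatten. If it doesn't, check his date of birth, sex and ethnicity settings, then run one visit through an independent calculator, such as the online GLI one if that is your set.

His steady litres are reassuring. Amend the affected reports so that nobody investigates him for a decline he hasn't had.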